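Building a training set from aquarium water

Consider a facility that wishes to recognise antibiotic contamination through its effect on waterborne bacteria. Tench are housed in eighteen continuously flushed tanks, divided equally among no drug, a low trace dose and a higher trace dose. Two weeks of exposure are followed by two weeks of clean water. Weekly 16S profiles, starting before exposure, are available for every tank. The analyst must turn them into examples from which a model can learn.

A water sample's class should reflect its departure from control water collected on the same day. Dosing history is an unreliable substitute. Low doses may produce a clear shift only in the second week, and that shift can disappear within a week of washout, plausibly because flushing removes drugs and suspended cells. Skin communities can stay altered for longer. Assuming the same persistence in water fills the positive class with control-like samples.

Working with training tanks at a common read depth, compute Bray–Curtis dissimilarities and run PERMANOVA for each dose and date against controls. Permute whole tanks and retain more than three per group, since three cannot yield p below 0.1. Assign "disturbed" where treated-to-control distances clearly exceed control-to-control and baseline distances. Expect this chiefly at the end of exposure. Washout samples default to "no detectable disturbance" unless divergence persists, and unclear sets are omitted.

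These intervals are not firmly established, and low statistical power can hide a residual shift. Control-like water therefore demonstrates neither full recovery nor recovered fish.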